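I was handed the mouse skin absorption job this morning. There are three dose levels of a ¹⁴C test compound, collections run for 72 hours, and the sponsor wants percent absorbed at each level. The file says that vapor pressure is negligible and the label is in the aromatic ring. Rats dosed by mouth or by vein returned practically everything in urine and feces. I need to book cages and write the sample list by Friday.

My answer will be a sum, so I need to catch every exit. Could label leave in the breath? Vapor pressure only describes the parent, and a ring position doesn't guarantee that the carbon survives metabolism. Mice may make CO₂ where rats hardly do.

Would a quick gavage run in mice settle it? No, because oral exhalation can understate the dermal loss. At the bottom dose I could overlook something like a quarter of what went in. That size rests on little evidence and its cause is unknown, so I have to measure ours.

I'll book sealed glass flow-through chambers, one mouse each, with grooming guards. Each outlet gets two isopropanol traps followed by two of 1 N sodium hydroxide, on ice. I'll swap them at 4, 8, 12, 24, 48 and 72 hours, sooner if a backup shows breakthrough.

Absorbed dose will be trapped label plus urine, rinse, feces, gut contents, tissues and carcass, with washed site skin listed apart. I want 90–110% recovery and a shortfall that is small beside absorption. The traps stay unless a full-length matching pilot shows negligible exhalation.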